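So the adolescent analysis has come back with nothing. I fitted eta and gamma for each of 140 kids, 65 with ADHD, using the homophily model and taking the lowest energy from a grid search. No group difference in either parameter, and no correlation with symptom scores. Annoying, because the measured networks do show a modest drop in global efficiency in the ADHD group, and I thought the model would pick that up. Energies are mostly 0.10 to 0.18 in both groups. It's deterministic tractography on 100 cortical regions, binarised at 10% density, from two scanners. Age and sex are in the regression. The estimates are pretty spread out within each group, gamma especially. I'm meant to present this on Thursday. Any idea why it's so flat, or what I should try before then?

My best bet is that individual estimates are too noisy to reveal a modest difference. Generation is stochastic and the energy valley shallow, so the winning grid point is partly luck.

Before Thursday, refit ten children with new seeds. If gamma varies as much between runs as between children, average the best 1% of your existing grid points, or repeat simulations around them. Also add scanner and head motion to both regressions, since either could mask a parameter effect or create the efficiency difference.

Then calculate efficiency in the fitted networks. The energy mainly reflects short-range structure and can overlook the long connections that support efficiency, so if synthetic and measured values barely correlate, even stable parameters could miss the effect. Check what fraction of each child's long edges (over roughly 90 mm) the model recovers.

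Present the adjusted efficiency result and parameter confidence intervals, calling the model comparison inconclusive if the refits disagree.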